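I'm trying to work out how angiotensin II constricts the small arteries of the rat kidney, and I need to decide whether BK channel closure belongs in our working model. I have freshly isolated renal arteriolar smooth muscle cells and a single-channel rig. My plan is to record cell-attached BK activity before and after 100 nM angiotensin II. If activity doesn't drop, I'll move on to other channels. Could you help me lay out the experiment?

Don't drop BK on that test. In these cells, angiotensin II alone leaves BK activity detectably unchanged, yet cuts it by about 90% when calcium is already held high. The likely explanation is that resting channels have few openings to lose, while the hormone's own calcium signal opposes inhibition.

Work at room temperature in physiological saline with 1.8 mM calcium, with about 145 mM KCl in a pipette held at 0 mV. Record baseline NPo (channel number times open probability), add 1 µM ionomycin, and record the raised plateau. Then add 100 nM angiotensin II with ionomycin still present. Calculate inhibition as 1 − NPo(angiotensin II plus ionomycin)/NPo(ionomycin). Give other cells vehicle at the same point to account for fading.

Is this sure to settle your model? You can rely on it to detect the inhibition in this preparation. It won't establish inhibition at physiological calcium, because ionomycin exceeds the hormone's own calcium peak and might create or amplify the effect. Run the plateau experiment, and enter the result in your model as BK inhibition at high calcium.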